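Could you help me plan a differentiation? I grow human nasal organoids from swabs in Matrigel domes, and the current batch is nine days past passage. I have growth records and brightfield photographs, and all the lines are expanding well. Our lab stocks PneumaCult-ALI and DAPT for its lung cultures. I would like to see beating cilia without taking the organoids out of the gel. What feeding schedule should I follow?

The usual schedule goes directly from expansion to differentiation medium, but it assumes the organoids are hollow, as lung organoids are. Most nasal ones stay solid and develop few visible motile cilia, probably because cilia face inward and need space.

Open the lumens first. Tomorrow, on day 0, photograph the domes and change to Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Leave out all growth factors and inhibitors, including DAPT, and refresh on day 2.

On day 4, confirm that more organoids are hollow and their lumens are larger. Then feed every other day with complete PneumaCult-ALI, including its supplements, heparin and hydrocortisone, plus 10 µM DAPT. Look for dense beating 6–10 days later at about 400×. Score the fraction of all organoids that beat, and confirm cilia by acetylated tubulin staining.

The evidence for this pretreatment is qualitative and other labs' results are mixed, so switch a few matched wells directly to see whether it helps your lines.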